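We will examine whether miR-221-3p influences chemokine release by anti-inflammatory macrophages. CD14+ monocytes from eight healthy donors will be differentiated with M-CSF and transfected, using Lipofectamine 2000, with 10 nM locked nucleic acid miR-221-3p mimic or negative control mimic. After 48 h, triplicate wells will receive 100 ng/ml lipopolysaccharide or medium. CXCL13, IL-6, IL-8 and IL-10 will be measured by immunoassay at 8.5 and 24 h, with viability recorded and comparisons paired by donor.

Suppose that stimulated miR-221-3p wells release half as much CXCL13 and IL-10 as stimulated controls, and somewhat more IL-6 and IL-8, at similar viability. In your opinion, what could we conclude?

A mimic loads into Argonaute and represses transcripts according to its sequence. The lipid and added RNA can also affect macrophages, so could any mimic produce this result? That would require a burden the control lacks, yet both groups receive the same Lipofectamine and the same modest 10 nM dose. General damage or activation also fits poorly with two mediators falling while two rise at similar viability.

Provided the pattern holds across the eight paired donors, you could conclude that raising miR-221-3p halves CXCL13 and IL-10 release from lipopolysaccharide-stimulated M-CSF macrophages and modestly increases IL-6 and IL-8. It therefore influences chemokine release and shifts these cells toward a more inflammatory secretion profile.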